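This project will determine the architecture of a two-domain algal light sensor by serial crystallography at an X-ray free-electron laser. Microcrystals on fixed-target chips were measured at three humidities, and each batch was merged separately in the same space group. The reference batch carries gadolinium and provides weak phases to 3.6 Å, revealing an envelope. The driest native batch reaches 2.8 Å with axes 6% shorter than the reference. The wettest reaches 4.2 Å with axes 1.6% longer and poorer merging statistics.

The wettest batch will be the initial partner for cross-crystal averaging because its cell is nearest the reference. Although the driest diffracts further, its contraction may reflect domain rearrangement, which would invalidate a single operator. After matching indexing, we will refine a near-identity operator within a mask around provisional helices. Averaged density will then be extracted domain by domain for separate molecular-replacement searches against the driest batch, and the solutions will be combined for phasing. Because this sequence is not widely validated, we will require visibly better secondary structure before starting those searches.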